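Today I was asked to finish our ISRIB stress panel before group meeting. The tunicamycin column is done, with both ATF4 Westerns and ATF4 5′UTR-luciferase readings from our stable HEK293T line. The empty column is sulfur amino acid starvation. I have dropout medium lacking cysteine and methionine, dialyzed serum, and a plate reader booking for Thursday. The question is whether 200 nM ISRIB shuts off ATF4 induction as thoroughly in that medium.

A plate alone would be quick, but it could give me a false yes. In this medium the reporter rises only modestly, and ISRIB can erase that rise while endogenous ATF4 remains partly elevated. The finished column validates luciferase for ER stress only.

So Thursday needs lysates as well. I'll seed sister plates for complete medium, dropout medium and tunicamycin, all with and without drug, and stop everything at six hours. Matching the times matters because the evidence for this disagreement is thin, and sampling time might contribute to it.

For each readout, inhibition is (stressed − stressed with drug)/(stressed − unstressed). I'll check the raw induction first and flag any denominator barely larger than the variation among replicates. The column gets two entries, and the Western answers the question about protein.

I should be ready for a band somewhere between fed and starved. Provided tunicamycin is still blocked, I won't blame the stock. I would next titrate ISRIB to look for a plateau, then measure ATF4 mRNA and protein decay.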